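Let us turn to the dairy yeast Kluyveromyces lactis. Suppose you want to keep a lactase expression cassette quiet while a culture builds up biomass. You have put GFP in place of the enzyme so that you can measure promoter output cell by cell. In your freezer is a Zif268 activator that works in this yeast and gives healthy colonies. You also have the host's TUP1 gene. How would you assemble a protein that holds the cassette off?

It is tempting to put Tup1 where the activation domain was. But those healthy colonies only show that the cells tolerate activation wherever Zif268 lands. In Saccharomyces cerevisiae, the corresponding repressor can prevent pickable colonies, even at moderate expression. The likely explanation is accidental silencing of essential genes. Chance matches number about 2G/4^L, for genome size G and site length L, so nine bases in your genome of roughly 11 million give about 80.

Start with TetR, whose operator spans 19 bases. Join it to an SV40 nuclear localisation linker and then Tup1, express it moderately, and place four tet operators in the cassette's promoter. Measure repression against that modified promoter without repressor, inspect individual cells, and test release with 50 µM tetracycline.

Now, the growth evidence is limited and comes from S. cerevisiae, so we cannot say that Zif268 must fail in your host. If you want to use it, plate both fusions beside an empty vector in your production strain, and compare colony growth before planning any measurements.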